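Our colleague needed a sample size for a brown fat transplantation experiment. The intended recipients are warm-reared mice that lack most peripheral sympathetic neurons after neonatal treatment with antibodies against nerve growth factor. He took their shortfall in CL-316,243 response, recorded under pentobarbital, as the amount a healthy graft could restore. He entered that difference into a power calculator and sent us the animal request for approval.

Hold the request, because there may be little for a graft to restore. With generalized sympathetic loss, anesthesia can blunt the response of healthy brown fat, probably through inadequate cardiopulmonary support. Most of this effect size could vanish.

Re-estimate it in unanesthetized animals at 33 °C. Allow 90 minutes of acclimation, give saline as a handling control, let expenditure settle, and inject 1 mg/kg CL subcutaneously. Use the sustained increase over baseline. Power the transplantation on any remaining gap only if ex vivo respirometry or depot measurements confirm a tissue deficit.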